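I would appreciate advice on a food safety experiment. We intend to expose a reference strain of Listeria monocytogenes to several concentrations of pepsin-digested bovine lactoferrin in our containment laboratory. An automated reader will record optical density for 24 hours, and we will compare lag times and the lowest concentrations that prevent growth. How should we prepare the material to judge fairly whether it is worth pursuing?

Curves like these usually come from protein that has been digested, held at 80 °C for 15 min to stop the pepsin, and diluted into broth. They therefore reflect the stopping step as well as the digestion. Against at least one Latilactobacillus sakei strain, heat-stopped digest is about twenty times weaker than pH-stopped digest. Whether Listeria responds likewise remains to be shown, so check before trusting a heated sample.

Split each of several independent digests. Gradually bring one half to pH 8.0 with 1 M NaOH. Give the other half the heat treatment, cool it, and match its pH, salt and volume to the first. Compare minimum inhibitory concentrations, confirming that the unheated half inhibits and an enzyme and salt blank does not.

Agreement within twofold makes heating followed by pH adjustment acceptable for your strain. A fourfold or larger penalty means keeping the pH stop.

Include intact lactoferrin, which outperforms even pH-stopped digest against some L. monocytogenes strains. Run your main growth curves with pH-stopped material unless the comparison clears heating.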